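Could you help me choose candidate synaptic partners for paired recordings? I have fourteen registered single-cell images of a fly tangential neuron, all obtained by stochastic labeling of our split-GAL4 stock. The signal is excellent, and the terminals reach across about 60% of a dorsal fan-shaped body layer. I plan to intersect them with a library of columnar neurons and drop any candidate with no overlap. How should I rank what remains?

Confirm the 60% before dropping anyone. A driver line can apparently truncate the cells it labels, so all fourteen images could share one defect. Strong signal shows that you probably saw the branches present, but it cannot show that they grew normally. You could be discarding real partners across 40% of the layer.

1. Measure arbor width over layer width against the counterstain. Be wary of wandering edges that ignore anatomical boundaries.
2. Compare known types in this stock, including those in crowded brains, with the same types in other lines. Shortening in several implicates your stock.
3. Most importantly, find your neuron in an electron microscopy reconstruction from another genotype, or with a driver sharing neither half, using the same reporter and protocol. Match it by soma, tract and other arbors.
4. Rank candidates by overlap with the extent that this source shows, whether partial or full.

Until then, rank under both extents and keep candidates that qualify under either. Evidence for this effect is sparse, so these checks must decide your case.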